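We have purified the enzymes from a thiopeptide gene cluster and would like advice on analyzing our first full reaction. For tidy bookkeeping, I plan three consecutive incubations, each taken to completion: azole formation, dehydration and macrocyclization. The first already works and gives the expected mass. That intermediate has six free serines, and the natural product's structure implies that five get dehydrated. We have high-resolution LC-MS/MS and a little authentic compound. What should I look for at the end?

Look first for a product 18.011 Da below the natural compound. Your plan lets the dehydratase work without competition from ring closure. The serine that survives in nature may merely be slow, and having the right azoles does not guarantee its protection. Budget for six dehydrations until you have evidence that it is inert.

The biggest improvement is to run three tubes that differ in timing.

- In the first, follow your plan, which risks excess dehydration.
- In the second, form the azoles and then supply dehydratase and macrocyclase together. The ring may close before a slow native site reacts, leaving the product 18 Da heavy.
- In the third, include everything from the beginning. This is your best starting point for native product.

Use 1–2 µM of each enzyme, 10 µM compatible glutamyl tRNA with its synthetase, glutamate and Mg-ATP. Leave the combined reaction overnight at 25 °C.

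Before cyclizing the first tube, measure an aliquot. Allow 20.026 Da lost per azole and 18.011 Da per dehydration. Six dehydrations will put it about 108 Da below your azole intermediate, and five about 90 Da below. If the loss is greater, consider threonines.

Calculate the neutral macrocycle as the modified precursor minus the leader amide minus 18.011 Da. For every tube, extract the native ion and at least one water above and below it, with windows near 0.1 m/z. Doubly charged forms lie 9.005 apart. Also extract the leader amide and about ±100 m/z around the 4+ precursor to catch stalled material.

Finally, place any extra or missing dehydration by MS/MS, and call a product native only when its retention and fragments match your standard.

These predictions come from lactazole, where the competition is inferred from semiquantitative endpoints. Some pathways do work in an azoles-first order, and your three tubes will show how yours behaves.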